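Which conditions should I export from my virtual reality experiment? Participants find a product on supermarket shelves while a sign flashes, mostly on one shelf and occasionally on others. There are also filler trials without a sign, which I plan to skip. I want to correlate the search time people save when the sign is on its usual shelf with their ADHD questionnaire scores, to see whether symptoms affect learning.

Export the fillers too. People whom signs distract most can save the most time, so your correlation might just reflect capture. Measure that as other-shelf time minus filler time, reserving half the other-shelf trials for it, and partial it out of the savings–symptoms correlation.

Also, savings can look reliable thanks to a few extreme shoppers. Compare odd and even trials, flag bivariate outliers (squared robust distance over 13.8), and show reliability and correlations with and without them. Say "learning" only if the association holds throughout. Evidence in VR is thin, so inspect your own plots.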